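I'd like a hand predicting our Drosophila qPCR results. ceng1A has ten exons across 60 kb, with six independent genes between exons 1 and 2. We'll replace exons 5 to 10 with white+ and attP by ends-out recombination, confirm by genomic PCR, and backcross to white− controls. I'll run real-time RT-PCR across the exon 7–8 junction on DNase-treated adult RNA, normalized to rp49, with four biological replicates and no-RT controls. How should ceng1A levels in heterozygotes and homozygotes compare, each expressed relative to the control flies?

The exon 7–8 junction lies entirely within the deleted region, so the targeted allele cannot supply the amplicon. Any truncated RNA from exons 1 to 4 would go undetected, whether stable or degraded. The assay therefore counts transcripts from intact alleles, of which controls have two, heterozygotes one and homozygotes none. Maternal RNA is not a meaningful contributor in adults.

The mutants also differ from the controls in carrying white+ and whatever linked sequence survives backcrossing. The cassette could conceivably affect neighbouring genes, but the six nested genes lie between exons 1 and 2, outside the deletion. These differences could matter when interpreting a phenotype. To upset this measurement, however, they would have to shift rp49 substantially or alter expression from the intact allele. An error approaching twofold, or one cycle, would be needed to make heterozygotes resemble controls, and there is little reason to expect that in flies matched for age and sex. No normalization error could create a missing template in homozygotes.

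The remaining assumption is that the intact allele does not increase its output. Feedback compensation is possible and would raise the heterozygote value, but nothing given suggests it, and most autosomal transcripts roughly follow gene dose. Genomic DNA is unlikely to blur the comparison, given the junction assay, DNase treatment and no-RT controls.

Relative to controls set at 1, heterozygotes should read about 0.5, corresponding to a normalized Ct roughly one cycle later. Homozygotes should be essentially zero, with no specific amplification or only very late background, and are best reported as not detected. This would confirm loss of transcripts containing exons 7 and 8, while leaving open whether an upstream fragment is still made.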